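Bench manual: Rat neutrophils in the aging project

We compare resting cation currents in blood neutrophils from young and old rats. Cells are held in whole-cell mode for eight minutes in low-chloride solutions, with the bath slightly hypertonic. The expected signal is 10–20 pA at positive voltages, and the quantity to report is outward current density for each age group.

1. Keep 100 µM NPPB in the bath throughout. In mouse and human neutrophils, dialysis opens LRRC8A anion channels despite hypertonicity, and even gluconate permeates them. Chloride replacement alone can therefore exaggerate outward current.
2. Before adopting NPPB, test it on your signal in amphotericin perforated patch, because it can affect cation channels. That configuration leaves the anion current essentially silent and can serve for the whole project, although it cannot deliver chelators and may activate NADPH oxidase.
3. Use gluconate on both sides, with pipette ionic strength near 150 mM (I = ½Σcz², for concentrations c and charges z). Substituting sugar for salt strengthens the anion current.
4. Suppress proton current with 100 µM free Zn²⁺. Increase total zinc and calcium, since gluconate binds both.
5. Rats may differ, so follow pilot cells for all eight minutes, watching for growing outward rectification. Then switch to chloride, matching free divalents and correcting junction potentials. If outward current rises, improve the block before comparing ages.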